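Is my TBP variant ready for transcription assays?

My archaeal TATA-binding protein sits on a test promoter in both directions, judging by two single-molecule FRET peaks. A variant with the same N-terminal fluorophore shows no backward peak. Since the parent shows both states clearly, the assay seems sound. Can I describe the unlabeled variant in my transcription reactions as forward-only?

**Best answer:** Not yet. The parent's peaks prove only that both directions survive labeling. A fluorophore, even at a terminus, may disfavor backward binding enough for a weak mutation to erase that peak. Without it, backward binding could still dominate.

Test the variant itself, with and without fluorophores, using one independent readout. Site-specific pulling works if the directions are mechanically distinguishable. Compute the backward odds, f/(1−f), from each backward fraction f. Their labeled-to-unlabeled ratio measures the label's influence. Quote the unlabeled fraction, and leave it unresolved until you have measured it.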